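A living system can have abundant fuel and still underperform for want of one supporting ingredient. Fly cells overproducing the signalling protein Hedgehog need cholesterol to mature it, and cannot make their own. Even complete medium may provide too little, so secretion is low and the protein seems inherently hard to release.

Similarly, worm larvae tolerate great dilution of live bacterial food, but can stop developing after slight dilution of heat-killed food. Heating probably removes most of their margin of some essential nutrient.

**Worked case**

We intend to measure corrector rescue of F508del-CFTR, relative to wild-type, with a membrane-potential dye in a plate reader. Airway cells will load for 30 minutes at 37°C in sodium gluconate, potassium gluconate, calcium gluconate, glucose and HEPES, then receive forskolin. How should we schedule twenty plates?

This buffer also offers fuel and little else, so an unmet need could masquerade as incapacity. Phosphate may be to the mutant channel what cholesterol is to Hedgehog, though by another mechanism, and useful correctors could be rejected.

In Ussing chambers, phosphate-free solutions reduce lumacaftor-rescued current roughly 2.5- to 4-fold but spare wild-type, so normalising cannot help. Whether dye signals suffer likewise needs checking. Schedule one pilot plate first, with corrected, vehicle and wild-type wells, each with and without 3.6 mM phosphate. Match potassium, chloride and pH, check for precipitate, and keep the sodium, which is required apically. If phosphate selectively raises the corrected CFTRinh-172-sensitive signal, include it in all twenty plates.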